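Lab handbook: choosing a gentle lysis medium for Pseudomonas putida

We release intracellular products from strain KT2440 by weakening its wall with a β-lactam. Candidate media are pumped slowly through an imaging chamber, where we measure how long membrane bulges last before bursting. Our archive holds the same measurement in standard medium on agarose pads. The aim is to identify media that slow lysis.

Judge every candidate against standard medium perfused through the same chamber, and log detachment as a separate outcome.

1. Match the flow rate, drug and medium switch. Flow alone can lengthen lifetimes, so the pad archive could make a good medium look slow.
2. Capture frames at least every two seconds, timing from a radius of 0.2 μm to rupture. A fixed threshold keeps runs comparable.
3. Mark detachment when a bulge shows a gap or moves independently, and track the body separately. Detached bulges stop growing and linger, revealing little about whether the cell lysed.
4. Censor bulges that wash away or remain at the end, since neither has been seen to burst.
5. Give detached fractions and lifetimes with and without detached bulges, using bootstrap intervals. Treat detachment as competing with rupture, because discarding it preferentially removes long-lived bulges.
6. Inspect the longest survivors' radius traces for plateaus after separation. These precautions rest on limited E. coli evidence, so their importance in our chamber needs checking.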